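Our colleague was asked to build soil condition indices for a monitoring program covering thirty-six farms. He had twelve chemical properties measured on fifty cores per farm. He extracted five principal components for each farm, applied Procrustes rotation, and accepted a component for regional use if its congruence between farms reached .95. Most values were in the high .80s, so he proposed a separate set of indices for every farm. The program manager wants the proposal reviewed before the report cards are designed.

The case for thirty-six report cards has not been made. Every farm's PCA fits some of that farm's noise, and rotation may leave regional and local components entangled. Values in the high .80s are ordinary for exactly shared components under these conditions. Switching to maximal congruence rotation would still miss many. He should require identical loadings within a joint model and see whether fit suffers.

He can keep Q = 5 if soil knowledge supports it, but should also run the next best total, as scree plots often come up short. After standardizing within farms, he should approximate each table Xᵢ by Fᵢ[C, Bₖ]ᵀ. The Q−s columns of C are regional, the s columns of Bₖ belong to farm cluster k, and the scores Fᵢ are uncorrelated with variance one on each farm. The cluster count comes from a scree test on models with s = Q.

Pooled data supply the first C, and cluster residuals supply the first Bₖ. Each cycle computes the SVD Xᵢ[C, Bₖ] = UDVᵀ and sets Fᵢ = √50·UVᵀ. It then re-estimates C by regressing all cores on the regional scores, and Bₖ by regressing the cluster's cores on their specific scores. After convergence, farms switch to their best-fitting clusters, and fitting resumes until membership holds steady. He should take the best result from 25 random partitions plus the all-specific partition.

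The decisive output is R(s), the proportion of the total sum of squares explained, for every s from 0 to Q. The preferred split has the highest [R(s)−R(s−1)]/[R(s+1)−R(s)]. That ratio excludes both extremes, so he must also view the curve. A nearly flat one suggests that everything is shared.

If starts agree, he can rotate C apart from the Bₖ and build the regional indices on it. Choosing every feature of the model from data gets something wrong roughly half the time, and look-alike local components can appear regional. The cards should therefore favor indices that persist in neighboring solutions.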